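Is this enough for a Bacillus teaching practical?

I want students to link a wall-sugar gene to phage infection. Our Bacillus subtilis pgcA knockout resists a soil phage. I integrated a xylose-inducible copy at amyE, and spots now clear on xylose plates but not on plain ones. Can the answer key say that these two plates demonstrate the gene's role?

Add the knockout carrying an empty cassette, on both media, beside the wild type and your strain. A sugar inducer can itself undo a sugar-metabolism defect, so your two plates have two explanations. Neither a pathway map lacking a bypass nor an unchanged wall-sugar assay rules that out.

Spot serial dilutions and check the empty-cassette knockout on xylose first. Continued resistance lets you credit pgcA. Equal sensitivity means you should switch to an IPTG-inducible or native promoter. Whether xylose does this in Bacillus needs testing, and that extra plate will tell you.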